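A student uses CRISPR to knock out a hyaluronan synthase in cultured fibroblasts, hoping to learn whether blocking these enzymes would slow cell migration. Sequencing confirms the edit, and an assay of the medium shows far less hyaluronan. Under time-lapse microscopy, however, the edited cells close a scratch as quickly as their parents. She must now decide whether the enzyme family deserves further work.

**How can such data arise?** One copy may make most of the product while a paralog, contributing little, controls migration.

**What should she do next?** She should find paralogs by protein similarity, knock out each, and measure hyaluronan and migration separately, keeping lines with normal hyaluronan. Any migration defect needs confirmation by restoring the gene.

**When can she reject the family?** She can once single and combined knockouts covering every copy spare migration. Evidence for this pattern is limited and differs between labs, so she must check it in her cells.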